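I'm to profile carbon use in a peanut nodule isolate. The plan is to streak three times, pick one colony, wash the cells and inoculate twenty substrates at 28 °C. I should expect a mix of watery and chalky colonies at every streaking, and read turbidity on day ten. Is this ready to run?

The supposed individual keeps yielding two kinds of descendant. Whenever units stick together, a group can pass for one member with exaggerated abilities. RNA-loaded magnetic beads do this in water, where clumping makes them seem easier to capture than single beads are. If my colony has two founders, I'll record their combined diets as one unusually versatile strain.

Soybean isolates can stay mixed through streaking and even nodule passage, probably by clumping, so recurring types don't demonstrate dimorphism. I should check this peanut culture first. I'll give one colony five minutes of maximum-speed vortexing in dilute sodium deoxycholate, at a concentration both types survive compared with plain buffer. After dilution-plating and at least a week's growth, I'll restreak and fingerprint each type, and profile distinct, true-breeding lines separately.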